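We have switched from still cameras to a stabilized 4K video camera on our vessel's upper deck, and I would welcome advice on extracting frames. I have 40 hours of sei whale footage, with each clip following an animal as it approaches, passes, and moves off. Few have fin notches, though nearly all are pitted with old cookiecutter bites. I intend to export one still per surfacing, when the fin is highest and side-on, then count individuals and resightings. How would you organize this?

Change the export rule first. The side-on instant is best for a fin outline, but your whales are distinguished mostly by pits. These can be faint at broadside and clearer during approach or departure, probably because shading brings out their depth. Exporting only that instant could split one whale into several identities and inflate your count.

1. Divide the footage by surfacing and then by whale. Step through each clip from beginning to end, flagging readable detail however distant or angled the animal is, even with the fin underwater. Include clear views of unmarked whales.

2. Export the best still of each body region for each side and available angle. Neighboring frames are often redundant, but an approaching view and a passing view both deserve a place.

3. Give focus 1 for excellent, 4 for moderate, or 9 for poor. Give contrast 1 for ideal, 3 for reasonable, or 9 for poor. Their sum is your scar grade: 2–4 is excellent, 5–7 good, 10 fair, and 12 or above poor.

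4. In another column, add angle (1 perpendicular, 2 slight, 9 oblique) and fin visibility (1 complete, 8 obstructed) to that sum. Here 4–6 is excellent, 7–9 good, 10–11 fair, and 12 or above poor. Use this for fins only, since a perfect oblique still already scores 12.

5. Tabulate timecode, view, mark type, body location, and scar count. Accept a match when two reviewers agree on at least one conspicuous feature, with multiple body marks for plain-finned animals.

6. Compare identities with any genotypes, and use your notched whales to check that scars persist.

7. If you later estimate abundance by capture-recapture, draw a separate subset under uniform quality rules that ignore how heavily marked a whale is.

The evidence for angled views is qualitative and limited, but video makes checking easy. Track known pits through several clips to find where they become unreadable, then match a batch with and without oblique stills and count the additional confirmed matches.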